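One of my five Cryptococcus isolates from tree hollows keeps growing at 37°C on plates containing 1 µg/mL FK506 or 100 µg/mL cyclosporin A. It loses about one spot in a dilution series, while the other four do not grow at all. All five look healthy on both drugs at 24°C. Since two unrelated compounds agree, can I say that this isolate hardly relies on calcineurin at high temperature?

Not yet. Expect a knockout to be sicker than your treated cells. Both compounds must get in, avoid export and find enough partner protein (FKBP12 or cyclophilin A), and both can fall short in one isolate. Your other four show only that the stocks work.

Obtain two independent catalytic subunit deletions per background, ideally complemented at the native locus. Spot fivefold dilutions beside the parents on vehicle and both drugs, and incubate for 48 hours at 24°C and 37°C. Score dependence as untreated mutant against untreated parent: n lost spots means roughly a 5^n-fold reduction, discounting any defect at 24°C. A mutant that grows worse than its drugged parent points to incomplete inhibition. A drug that further harms the mutant suggests other targets.

Even if this isolate's mutant outgrows the other mutants, run triplicate shaken cultures at both temperatures for up to 96 hours, because that lead can vanish in liquid.

Evidence for this gap is limited and supplies no correction factor. Until you have mutants, call your result a probable lower bound.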